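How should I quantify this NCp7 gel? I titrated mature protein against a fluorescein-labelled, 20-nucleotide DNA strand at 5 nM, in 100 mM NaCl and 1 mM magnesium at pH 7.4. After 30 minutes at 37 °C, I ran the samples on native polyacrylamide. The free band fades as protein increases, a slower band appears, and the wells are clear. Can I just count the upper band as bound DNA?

Yes, the upper band is your complex, and the ordinary calculation applies.

Counting only slower material goes wrong when NCp7 binds dilute single-stranded circles thousands of nucleotides long. With magnesium and near-saturating protein, those loose coils shrink so much that bound DNA outruns free DNA. Your strand has just 20 nucleotides, so there is no large coil to collapse. Binding adds mass and offsets negative charge, both of which slow it down.

Draw boxes around the two bands in each lane and subtract the local background. Calculate the fraction bound as the upper intensity divided by the sum of the upper and lower intensities. Check that the detector is not saturated and that the total signal stays roughly constant across lanes, since binding can alter fluorescence.

Then plot fraction bound against protein concentration, making sure the series reaches a plateau. If the midpoint lies well above your 5 nM probe concentration, it estimates the apparent dissociation constant. Otherwise, fit an equation that accounts for depletion of free protein.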